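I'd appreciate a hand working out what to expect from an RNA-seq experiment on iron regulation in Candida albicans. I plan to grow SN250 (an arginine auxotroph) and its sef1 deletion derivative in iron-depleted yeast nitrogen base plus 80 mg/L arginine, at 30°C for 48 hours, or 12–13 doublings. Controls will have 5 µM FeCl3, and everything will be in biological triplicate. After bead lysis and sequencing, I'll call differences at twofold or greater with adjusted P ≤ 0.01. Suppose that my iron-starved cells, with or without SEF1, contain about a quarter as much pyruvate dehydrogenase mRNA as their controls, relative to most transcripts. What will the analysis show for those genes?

RNA-seq normalisation measures each gene against the bulk of transcripts, so a quarter as much mRNA gives a log2 fold change near −2. Might the engineered background or long culture affect that? Each strain is compared with its own iron-supplemented control, with the same arginine supply and culture time. These choices could limit how widely the finding applies, but they cannot erase a difference present in your samples.

These transcripts are normally abundant, so reasonably consistent triplicates should readily detect a fourfold drop. Expect the pyruvate dehydrogenase genes to pass both cutoffs as downregulated in both strains, indicating that their decrease during iron starvation does not require SEF1.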